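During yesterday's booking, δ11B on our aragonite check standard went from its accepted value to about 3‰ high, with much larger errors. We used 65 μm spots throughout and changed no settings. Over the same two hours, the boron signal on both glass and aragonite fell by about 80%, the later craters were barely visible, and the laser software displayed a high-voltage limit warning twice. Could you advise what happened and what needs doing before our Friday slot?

The laser almost certainly lost pulse energy, most likely because its gas fill is exhausted, assuming it's an excimer. It raises the voltage to maintain output, and the warnings mean it ran out of room. Weak ablation explains the faint craters and large errors, while altered fractionation and a proportionally larger background can explain the 3‰ shift.

Contact the lab manager today, in case gas or an engineer is needed, and suggest this order:

1. Check the energy, voltage and pressure logs and the last fill date. Voltage climbing to its limit as energy falls would confirm the loss is in the laser itself.
2. Have a trained person do a gas exchange, since the premix contains fluorine. Normal energy at a lower voltage means the gas was the cause.
3. Fire it under normal conditions for a while and recheck the next day. An 80% fall in two hours is fast, so a repeat would suggest a leak, contaminated gas or an ageing tube, and needs a service call.
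4. If fresh gas doesn't restore output, have the engineer check the resonator optics and energy monitor. If output recovers but the craters stay faint, check the beam path nitrogen purge and delivery optics, ideally measuring energy at the sample.
5. By Thursday, run glass and aragonite at your usual 65 μm settings for an hour or two. You want normal craters, steady signal, voltage comfortably below the limit and the aragonite at its accepted value.

If it fails that test, move the booking, as larger spots won't compensate for fluence near the ablation threshold.

From yesterday, keep only unknowns bracketed by passing checks and rerun the rest, because a drift correction won't reliably rescue them. The later spots removed very little material, so those samples should still be usable.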